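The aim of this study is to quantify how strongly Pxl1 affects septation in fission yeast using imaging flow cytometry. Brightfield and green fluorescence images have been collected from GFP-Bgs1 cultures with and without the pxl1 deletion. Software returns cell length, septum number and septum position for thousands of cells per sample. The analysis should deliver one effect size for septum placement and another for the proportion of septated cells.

The primary estimates will come from an additional pair of strains with untagged Bgs1. GFP-Bgs1 lessens both defects in pxl1Δ, so the existing files probably understate Pxl1's contribution. Collecting more cells would only make that underestimate more precise.

All four strains will be grown in parallel replicates, stained with Calcofluor White, and scored in that channel. Gates will be inspected to ensure that multiseptated cells are retained, and these will be counted apart from cells with one septum. Percent offset will be 100 × (L/2 − d)/L, where L is length and d is the distance from septum to nearest tip. We will report its distribution and the share exceeding 10%.

For each defect frequency, tag bias will be (tagged mutant − tagged control) − (untagged mutant − untagged control), with confidence intervals calculated across cultures. Negative values will indicate suppression. No fixed correction will be borrowed, because the evidence for rescue rests on one construct. If untagged strains prove unavailable, we will name the background and describe both effects as probable underestimates.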